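S100B fills an astrocyte's cell body, which makes these brain cells pleasantly easy to count. I've been reading that the stain catches nearly all the recognisable ones at the midline of the mouse corpus callosum, yet misses many toward the sides of the same tract.

Then I read about Staphylococcus aureus CC398. The DNA markers for livestock strains work for the lineage usual in Europe and North America, but a separate Chinese animal lineage lacks them and gets called human. Both tests were trusted beyond the population that earned them their reputation.

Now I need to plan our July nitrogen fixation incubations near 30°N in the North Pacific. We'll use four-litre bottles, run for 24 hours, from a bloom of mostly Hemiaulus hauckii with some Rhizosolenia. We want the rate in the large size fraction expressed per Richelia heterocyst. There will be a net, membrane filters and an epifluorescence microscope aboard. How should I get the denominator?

My instinct is to count orange trichomes on filters, but that asks one identifying trait to hold across two populations. Wherever it doesn't hold, real individuals go unrecorded. Orange is my S100B, Rhizosolenia my dependable midline, and H. hauckii potentially my overlooked lineage. Hidden symbionts could still contribute fixed nitrogen, so I'd credit their work to the visible few and inflate the rate per heterocyst.

The analogy only tells me where to look. The particular fact is that Richelia in H. hauckii in these blooms can fluoresce just red and be invisible on filters, even when over 99% of hosts contain it.

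So I'll use filters from known volumes to count hosts, along with the orange symbionts of Rhizosolenia. At each station I'll also net H. hauckii gently, count live cells from many chains on glass, crush them slightly and tease them apart. With optics passing red, I'll score trichomes by their terminal heterocysts. Hosts per litre × prevalence × mean heterocysts per positive host, plus the Rhizosolenia heterocysts per litre, will be my denominator.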